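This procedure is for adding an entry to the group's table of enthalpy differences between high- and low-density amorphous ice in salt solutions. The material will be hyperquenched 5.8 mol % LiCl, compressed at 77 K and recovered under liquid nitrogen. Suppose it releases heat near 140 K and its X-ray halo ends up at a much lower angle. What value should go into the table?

Establish what releases the heat before integrating it. This glass can give both signals while apparently just relaxing.

1. Warm compressed solution and pure water to 175 K at 1.9 GPa, decompress at 140 K to 0.15 GPa, and quench to 77 K. This anneal exposes any glass transition belonging to the dense state.
2. Record first heating scans at 30 K/min and ambient pressure. Laboratories get differing results, so confirm that your water shows a step near 120 K, before its exotherm.
3. Look for that separate step in the solution, because this is the deciding observation. One large step alone favors relaxation. A large 140 K step on rescanning cannot decide, since pressure-amorphized LiCl can show one despite being polyamorphic.
4. Collect diffraction patterns during warming. Water's halo jumps, with two briefly coexisting, whereas smooth drift supports relaxation. Overlapping halos can imitate drift, so the calorimetry must agree.
5. Tabulate a polyamorphic enthalpy if the dense and expanded states have distinct glass transitions. If the lower one is missing and the halo drifts, list the integral separately as heat of probable relaxation.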